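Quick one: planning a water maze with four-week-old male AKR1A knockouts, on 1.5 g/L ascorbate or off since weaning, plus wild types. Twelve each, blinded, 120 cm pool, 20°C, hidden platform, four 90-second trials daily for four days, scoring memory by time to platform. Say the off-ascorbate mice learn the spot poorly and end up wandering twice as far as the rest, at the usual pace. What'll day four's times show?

Time to platform is path length divided by average swimming speed, so it compares navigation fairly only when the groups move at similar speeds. The mice off ascorbate could differ in more than memory. AKR1A contributes to ascorbate synthesis, and unsupplemented knockouts could be smaller or weaker, or chill faster in 20°C water. Slower swimming or more floating would then lengthen their times without any learning defect.

To account for a doubling alone, however, their speed would have to fall by about half. Here they travel at the usual pace and cover twice the distance, so speed cancels in the comparison and the extra time comes from the longer route. Weakness therefore does not explain the difference, and the supplemented knockouts provide a comparison on the same genotype.

The 90-second limit could also matter, because failed trials are all assigned the same time and this compresses differences. At a rough speed of 20 cm/s, a trial allows about 18 m of swimming. Trained controls might cover roughly 4 to 6 m, and twice that still fits comfortably. Some individual trials may time out, but the recorded path stops when the clock does, so a doubled recorded distance at equal speed still means a doubled recorded time.

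Day four should show the off-ascorbate knockouts taking about twice as long as the supplemented knockouts and wild types, which should be similar to each other. As a rough illustration, that would be 40 to 60 seconds against 20 to 30 seconds. Time to platform will reflect their poorer learning of the location, and reporting path length and speed alongside it will show that slow swimming was not responsible.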